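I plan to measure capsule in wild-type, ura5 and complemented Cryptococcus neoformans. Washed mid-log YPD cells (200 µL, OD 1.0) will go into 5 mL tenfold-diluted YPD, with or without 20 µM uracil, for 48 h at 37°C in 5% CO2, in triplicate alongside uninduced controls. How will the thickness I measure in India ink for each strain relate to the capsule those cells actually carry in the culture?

India ink shows capsule by exclusion. The particles cannot penetrate most of the hydrated polysaccharide, so the clear zone between the cell wall and the ink marks the capsule attached to that cell. The cells stay wet, which avoids the shrinkage caused by drying, and the method needs no enzyme activity or dye uptake that might differ between your strains.

One might wonder whether the ura5 mutant will die in diluted medium without added uracil and so appear to lack capsule. Tenfold-diluted YPD still supplies some pyrimidines from yeast extract, and the cells arrive well fed, so slowed or arrested growth is more likely than wholesale death within 48 h. More importantly, death would have to remove the halo while leaving the capsule in place to distort this measurement. It does not do that, as even heat-killed cryptococci keep their capsules and exclude ink. If uracil shortage leaves the mutant with little capsule, the thin halo will report that correctly. Viability bears on why a cell made less capsule, but not on whether you have measured it accurately, and your supplemented and complemented cultures will show whether any difference follows uracil supply.

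Focus at the cell's equator, use enough liquid that the coverslip does not flatten the cells, and calculate thickness as half the difference between the total diameter and the cell body diameter. Roughly 50 to 100 randomly chosen cells per culture is reasonable, with the three cultures treated as your replicates. The very thin capsules of uninduced cells will lie near the optical limit of a few tenths of a micrometre in every strain.

Your measured thickness should closely track the capsule the cells actually carry, for wild type, mutant and complement alike, with or without uracil.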